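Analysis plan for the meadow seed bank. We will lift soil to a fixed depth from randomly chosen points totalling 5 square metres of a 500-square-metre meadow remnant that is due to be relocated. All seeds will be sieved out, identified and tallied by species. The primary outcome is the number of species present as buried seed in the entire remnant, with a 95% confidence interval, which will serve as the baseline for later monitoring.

After testing logseries fit, we will solve s = α ln(1 + n/α) for s species among n seeds. With ω = 5α/n, the total is S = α ln(1 + 500/ω).

Fisher's count variance will not be used: it plateaus at α ln 2, disregards our 1% sampling fraction, and would understate the standard error about three- to fivefold. We will calculate V = U + (U/α − X + x)²α/(s/α − x), where U = S − s, x = 5/(5 + ω) and X = 500/(500 + ω). The interval S ± 1.96√V will be labelled as assuming logseries abundances and unclumped seed.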